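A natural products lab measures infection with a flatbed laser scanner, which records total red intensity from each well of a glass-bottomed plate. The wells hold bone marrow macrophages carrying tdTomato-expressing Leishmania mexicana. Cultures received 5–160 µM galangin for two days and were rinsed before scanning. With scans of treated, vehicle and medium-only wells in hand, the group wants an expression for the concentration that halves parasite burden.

Each intensity sums parasite light P, fixed background B and compound-related light F: S(c) = P(c) + B + F(c). In macrophages, flavonol aglycones such as galangin can make F substantial at tens of micromolar, despite rinsing. Subtracting B leaves P + F, which overstates survival.

Counts contain no F, so Giemsa-stain parallel cultures and score 200–500 macrophages each. Define I as percentage infected × mean amastigotes per infected cell, and fit 100 × (1 − treated I/vehicle I) against concentration for the IC50. Because F varies with the optics, use scans only where treated, uninfected macrophages show it is negligible.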